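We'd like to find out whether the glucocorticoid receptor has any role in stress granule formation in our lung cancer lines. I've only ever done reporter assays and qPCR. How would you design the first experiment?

I'd start by asking whether activating or blocking the receptor changes granule formation after arsenite, measured by immunofluorescence. Use one receptor-positive line, such as A549.

1. Seed cells on coverslips to reach 60 to 70% confluence. Use charcoal-stripped serum for 24 to 48 hours beforehand, because ordinary serum contains glucocorticoids.
2. Treat for 24 hours with vehicle, 100 nM dexamethasone, 1 µM mifepristone, or both drugs.
3. Add 0, 20, 50, 100, 250 or 500 µM sodium arsenite for 60 minutes. The top dose is your positive control, while lower doses reveal changes in either direction. Keep the lowest ones, because androgen receptor antagonists can sensitize prostate cancer cells to doses that induce no granules alone. Your receptor may or may not behave similarly.
4. Fix in 4% formaldehyde for 15 minutes, permeabilize in 0.2% Triton X-100 for 10, and block in 3% BSA. Stain for G3BP1 and eIF3b, with DAPI and a secondary-only control.
5. Image with fixed settings and score the percentage of granule-positive cells blind, counting at least 100 cells per condition in three independent experiments.

Run qPCR for FKBP5 or GILZ in parallel to confirm that the drugs worked, and practise the staining once on untreated and 500 µM coverslips first.

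A dexamethasone effect reversed by mifepristone points to the receptor. Mifepristone also blocks the progesterone receptor, so confirm with two independent NR3C1 siRNAs before extending to other lines. If mifepristone sensitizes cells, test knockdown with it at the lowest arsenite dose giving clear granules, fixing at 30, 60 and 75 minutes, since strong stress or late fixation can hide a delay. Knockdown is worthwhile even if the drugs do nothing, since it tests for a ligand-independent role.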